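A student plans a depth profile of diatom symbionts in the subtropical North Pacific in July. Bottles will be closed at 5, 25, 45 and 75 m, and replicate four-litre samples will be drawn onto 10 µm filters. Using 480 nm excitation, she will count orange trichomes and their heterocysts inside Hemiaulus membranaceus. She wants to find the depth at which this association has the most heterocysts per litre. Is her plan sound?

The plan is sound, and the species of host is what settles it.

Filter counts can fail in bloom-forming Hemiaulus. Informal observations of H. hauckii in North Pacific summer blooms show that its symbiont can fluoresce red and be invisible on filters, for reasons unknown. Hosts then appear empty although nearly all are occupied. Finding that symbiont requires gently crushing live cells on glass and searching for trichomes with heterocysts, regardless of colour.

H. membranaceus, though in the same genus, carries orange Richelia that is properly counted on filters. Filtering bottle water also gives the depth resolution and counts per litre that crushing net-caught cells cannot supply. The student should proceed as follows.

1. Mix each sample gently, measure its volume and filter it under low vacuum. Record the actual volume if the filter clogs early.

2. Mount the filter flat and keep it dark until it is read.

3. Scan the whole filter at 480 nm excitation. Identify each host to species, so that other Hemiaulus are not pooled with the target.

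4. For every H. membranaceus cell, record the number of orange trichomes and the number of heterocysts, including zeros.

5. Divide total heterocysts by the litres filtered. If only part of the filter was scanned, first multiply the count by the total filtration area divided by the area scanned.

6. Calculate prevalence as occupied hosts divided by hosts examined, and report both numbers.

7. Plot mean heterocysts per litre against depth, showing the spread among replicates.

The resulting profile applies to this host alone. Its orange symbionts would not validate a zero in any H. hauckii caught alongside it, and a claim about those cells would need live material crushed at sea. For the question she has asked, she should use the direct filter counts and compare depths as planned.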